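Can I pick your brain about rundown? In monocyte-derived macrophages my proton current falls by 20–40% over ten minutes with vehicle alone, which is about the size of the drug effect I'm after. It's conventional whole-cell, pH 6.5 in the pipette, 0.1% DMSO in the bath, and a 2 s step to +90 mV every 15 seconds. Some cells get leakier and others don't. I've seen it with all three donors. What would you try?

I'd first try a longer settling period and gentler pulses. My leading suspect is proton depletion, since a large current flowing for 2 s can raise a macrophage's internal pH faster than the pipette restores it.

To separate the causes, run a few vehicle cells, stop pulsing for three minutes once the current has fallen, and then retest. Track reversal potential, access resistance and holding current as well.

- If the current recovers with rest and reversal had drifted positive, it's depletion. Use 100 mM or more of a matched buffer (Bis-Tris or MES at pH 6.5), 2 to 4 MΩ pipettes, and a 0.5 to 1 s step to +40 or +60 mV every 30 s. Smaller, rounder cells equilibrate faster.
- If it doesn't recover and reversal is steady, suspect washout, possibly with loss of phosphorylation-enhanced gating. Activation typically slows and shifts positive. Wait five to ten minutes after break-in and try 2 mM MgATP in the pipette. If that fails, use amphotericin perforated patch, with an ammonium gradient to control internal pH.
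- If access resistance climbs, you are losing both voltage control and buffer exchange. Compensate it and reject cells that change by more than about 20%.
- If holding current grows, the seal is deteriorating. That can't explain your tight cells, but gentler steps should help. Set a leak cutoff beforehand and measure only the time-dependent current.

DMSO at 0.1% is an unlikely culprit, but keep it in the bath throughout. Also watch the temperature, because Hv1 is sensitive enough that a couple of degrees of cooling when perfusion starts can mimic inhibition.

You don't need to abolish rundown to test the drug. Require a baseline stable within about 5% over two or three minutes, apply the compound for as short a time as it needs, and wash it out. Interleave time-matched vehicle cells from each donor, and compare the fraction of current remaining at the same time after break-in.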